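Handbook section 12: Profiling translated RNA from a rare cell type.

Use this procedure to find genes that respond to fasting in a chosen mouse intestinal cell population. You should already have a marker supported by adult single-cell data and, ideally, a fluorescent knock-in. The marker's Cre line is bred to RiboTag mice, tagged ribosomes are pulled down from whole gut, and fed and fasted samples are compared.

Cre marks are inherited, so embryonic activity can tag ribosomes everywhere. Tnfrsf17 (BCMA) is specific to adult antibody-secreting cells, yet pulses in 4- to 8-cell embryos, and its constitutive Cre labels the whole mouse.

1. Check your marker at every stage from oocyte through early post-implantation, because even clean adult knock-in fluorescence cannot reveal past pulses.
2. If it appears early, consider adult-induced CreERT2 with uninduced controls, because your pulldown might otherwise represent bulk gut.
3. Compare first-litter reporter tissues with Cre-negative siblings, because transcripts alone cannot prove recombination.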